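How dead is something that we have only disabled? I'd like you to consider two cases before ordering cells.

Microbiologists test a mutant biotin-synthesis enzyme by asking whether it lets bacteria grow without the vitamin. The cells need mere traces, so a badly damaged enzyme, made in bulk, can rescue them, and an essential part of its machinery is judged unimportant.

Fly researchers postpone a neuronal gene knockdown with a repressor that a drug keeps stable. At ordinary rearing temperature, some knockdown happens anyway, and harm done during development passes for rapid adult decline. In each case, activity that was merely reduced is interpreted as though it were gone.

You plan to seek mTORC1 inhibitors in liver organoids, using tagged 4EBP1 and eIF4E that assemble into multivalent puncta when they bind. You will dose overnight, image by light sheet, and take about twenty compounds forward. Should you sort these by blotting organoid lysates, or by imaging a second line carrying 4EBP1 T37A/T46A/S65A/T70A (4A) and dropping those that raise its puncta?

The imaging route makes an irreversible decision rest on a mutant having no response whatever. Where a remnant survives, a sensitive readout can turn it into a convincing effect. Leftover control by mTORC1 would be your weak enzyme or leaking knockdown, and clustering could make it conspicuous. You might discard your best inhibitors precisely because they work.

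Choose the blots, probing endogenous phospho-S6K and phospho-4EBP1. In cultured cell lines, 4A can still gain puncta on mTORC1 inhibition, probably through other regulated sites. The microbiologists can escape by expressing less protein, but don't count on that, since the response can appear at low expression too.

Findings differ among labs, and for organoids I can only suspect it. Test 4A against vehicle with 50 nM Torin1 for about twelve hours, adjusting until wild type responds clearly. If you want an always-on line, replace all the 4EBP1 serines and threonines with alanines, or, with less evidence behind it, the RAIP docking motif. Accept that line only if it is equally punctate with and without Torin1.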